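A hasty reader, seeing that E. coli K-12 attaches foreign sugar chains to little of a carrier protein, would blame the introduced pathway. Yet the host, which makes no O-antigen sugar chain itself, retains genes for one, and these can interfere, possibly by diverting precursors.

Similarly, particles aimed at a human receptor can enter supposedly receptor-negative hamster cells. This looks like nonspecific uptake, but the targeting antibody probably recognises the hamster's own receptor. In both cases, something belonging to the host is charged to the experiment.

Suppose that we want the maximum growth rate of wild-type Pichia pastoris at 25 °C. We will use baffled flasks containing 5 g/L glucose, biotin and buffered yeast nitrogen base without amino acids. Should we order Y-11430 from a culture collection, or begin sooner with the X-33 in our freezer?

Here too, a convenient host is presumed neutral, although its peculiarities will enter the measurement. X-33 corresponds to the bacterium or hamster cell, and its histidine pathway to their overlooked genes. Its peculiarity is a deficiency, however, so there is nothing to delete or block. Its rate would understate what the species can do on glucose.

Order Y-11430, the unmutagenized ancestor. Despite its wild-type label, X-33 carries defective His4 (C557G) and over 70 other mutations from GS115. If its own maximum is also wanted, add 40 mg/L histidine to both preculture and culture, confirm that doubling the dose gives no increase, and report that figure as supplemented X-33.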